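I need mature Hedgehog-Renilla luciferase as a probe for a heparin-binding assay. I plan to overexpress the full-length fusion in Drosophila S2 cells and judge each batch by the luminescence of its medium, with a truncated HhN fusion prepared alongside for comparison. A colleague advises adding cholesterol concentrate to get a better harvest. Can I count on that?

Yes. In S2 cells, the concentrate increases both self-cleavage and secretion of the overexpressed full-length fusion. Cleavage consumes cholesterol, and ordinary medium supplies too little, so leaving it out costs you mature probe. It will not raise your HhN yield.

Add 4 µL of 250× Gibco cholesterol concentrate per mL of complete Schneider's medium. With a metallothionein promoter, grow the cells in this for five days, then induce for 36 hours in fresh supplemented medium with 100 µM copper sulfate. Give the HhN flasks the same dose so that the preparations are comparable.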